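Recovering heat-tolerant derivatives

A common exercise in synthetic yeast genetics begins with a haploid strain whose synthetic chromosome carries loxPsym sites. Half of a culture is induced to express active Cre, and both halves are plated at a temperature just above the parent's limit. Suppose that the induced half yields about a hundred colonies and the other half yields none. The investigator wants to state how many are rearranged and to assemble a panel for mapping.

Treat these colonies as candidates. The control establishes dependence on induction, yet leaves background in the induced half unmeasured. There, recombination harms many cells and favors escapers, such as those with mutated Cre. Perhaps only a quarter to two-fifths of survivors will be rearranged. That expectation has narrow support and may not hold for heat.

To obtain the actual fraction, screen random colonies with primers flanking loxPsym sites, which can reveal inversions. Sequence some PCR-negative colonies, inspecting split reads and coverage. Calculate p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Give both counts and the uncertainty.

To build the panel, select for recorded Cre activity alongside heat tolerance. Install convergent URA3 and LEU2 genes lacking start codons between oppositely oriented wild-type loxP sites, downstream of a single promoter and start codon. Cre inverts the cassette, converting Ura+ cells to Leu+. After induction, plate without leucine at the restrictive temperature. The few survivors should be strongly enriched, but genotype them too, since flipping the cassette does not guarantee a chromosomal change.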